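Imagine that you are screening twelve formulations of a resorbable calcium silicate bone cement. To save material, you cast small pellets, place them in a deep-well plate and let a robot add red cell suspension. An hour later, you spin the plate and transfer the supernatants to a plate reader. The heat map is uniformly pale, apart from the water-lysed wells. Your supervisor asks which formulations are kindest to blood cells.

You cannot answer yet, because those pellets were still reacting when you stopped. They go on exchanging ions with the liquid in a well just as they would in a tube. Formulations that tie after an hour may be tens of percentage points apart after a day.

So prepare two sealed plates with identical loading and triplicate wells, and hold them at 37 °C. Harvest one at 1 hour and the other at 24 hours. Put saline controls, water-lysed controls and cell-free pellet blanks on both. Why both? Because yesterday's controls cannot account for a night of cell aging and particle shedding.

Spin down the cells, spin the supernatants again, and read 541 nm minus 700 nm. Subtract the blanks. Percent hemolysis is 100 × (sample − saline)/(water − saline), with every term from the same plate. Show your supervisor both maps, and rank on the second.

The evidence for this pattern is narrow, so your second plate is how you learn whether these cements follow it. Remember, too, that a sealed well probably exaggerates what happens in the body.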